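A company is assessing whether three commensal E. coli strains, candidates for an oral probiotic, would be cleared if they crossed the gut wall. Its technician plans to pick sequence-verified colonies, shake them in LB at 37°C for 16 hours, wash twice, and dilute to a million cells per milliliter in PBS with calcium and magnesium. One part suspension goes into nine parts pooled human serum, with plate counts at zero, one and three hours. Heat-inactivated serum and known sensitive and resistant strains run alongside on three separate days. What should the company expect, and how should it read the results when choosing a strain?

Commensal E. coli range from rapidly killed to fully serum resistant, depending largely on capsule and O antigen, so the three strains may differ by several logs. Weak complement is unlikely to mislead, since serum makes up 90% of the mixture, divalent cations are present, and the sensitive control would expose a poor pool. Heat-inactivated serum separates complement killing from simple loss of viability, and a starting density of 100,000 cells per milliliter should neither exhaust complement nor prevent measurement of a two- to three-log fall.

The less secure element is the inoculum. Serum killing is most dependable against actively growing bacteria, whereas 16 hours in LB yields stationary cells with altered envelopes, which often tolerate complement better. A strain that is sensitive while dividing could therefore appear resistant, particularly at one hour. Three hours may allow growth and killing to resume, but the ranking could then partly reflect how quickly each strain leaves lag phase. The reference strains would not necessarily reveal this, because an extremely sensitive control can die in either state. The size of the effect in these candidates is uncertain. For a safety decision, though, the costlier error runs the other way. Could anything in the preparation make a resistant strain look sensitive? Every inoculum comes from LB, so neither the repeats nor heated serum would expose an effect of the medium. Logic only identifies that gap. It took experimental testing to show that some strains killed after LB will persist or multiply in serum when raised in glucose minimal medium. Cells taken directly from the gut appear to behave similarly, although support for that is limited.

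The company should therefore test all strains, controls included, from M9 with 0.4% glucose as well as LB, matching growth phase so that starvation does not confuse the comparison. Washed cells should go straight into serum. The highest survival is the result that counts, and the preferred candidate is one killed substantially from both media on all three days. A strain killed only after LB should not be described as likely to be cleared.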